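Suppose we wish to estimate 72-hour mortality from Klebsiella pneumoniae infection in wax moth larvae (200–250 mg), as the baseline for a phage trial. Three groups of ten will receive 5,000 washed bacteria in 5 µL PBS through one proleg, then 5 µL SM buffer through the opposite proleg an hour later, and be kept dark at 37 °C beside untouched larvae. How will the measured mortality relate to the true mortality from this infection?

Let's put the two kinds of larva side by side. The infected ones get bacteria, but also handling, two punctures and 10 µL of fluid. The untouched ones share only the batch and the incubation. They tell us about background death at 37 °C, but subtracting their mortality cannot cancel deaths from injection.

How large is that remainder likely to be? We are adding about 4 to 5% of body mass, split between opposite prolegs an hour apart, which larvae this size normally tolerate well. With competent technique, we might roughly expect 0 to 10% to die from the procedure, usually near the low end. If infection alone kills 60% and injection independently kills 5%, we observe 62%, because injection only adds deaths among those that would have survived. With thirty larvae, sampling uncertainty is roughly 17 percentage points either way. Injury would matter mainly if our technique were poor or the strain killed very few larvae at this dose.

Could the liquids change the infection itself? Washing removes spent medium and most secreted products, and PBS is benign. SM buffer brings salt, Tris and a little magnesium, diluted into haemolymph that is already rich in magnesium. A second wound might leak a little or stimulate immunity, but we have no reason to expect a large shift. The phage-treated larvae will also receive that wound and buffer, so they belong in our baseline.

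We should therefore expect measured mortality to be close to the true infection mortality, probably overestimating it by no more than a few percentage points, provided the untouched larvae stay healthy. Strictly, we measure death from infection plus the procedure, which is the right comparator for the phage trial. A group given sterile PBS followed by SM buffer would measure the procedural share and is worth including, though it is unlikely to change the estimate much.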